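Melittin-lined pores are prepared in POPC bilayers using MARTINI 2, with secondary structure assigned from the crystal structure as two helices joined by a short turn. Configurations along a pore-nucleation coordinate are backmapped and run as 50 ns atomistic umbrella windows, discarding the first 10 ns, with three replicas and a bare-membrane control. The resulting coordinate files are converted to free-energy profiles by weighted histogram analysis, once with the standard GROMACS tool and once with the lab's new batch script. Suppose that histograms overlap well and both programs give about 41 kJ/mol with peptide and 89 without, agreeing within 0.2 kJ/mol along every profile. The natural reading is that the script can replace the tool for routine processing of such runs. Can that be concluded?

The claim is that two programs do the same job on the same kind of input, so what matters is whether a faulty script could have passed this comparison.

The simulations invite some doubts. MARTINI 2 holds the assigned secondary structure fixed, and 40 ns of retained sampling may not erase the memory of the backmapped peptide arrangement. Either could shift the 41 kJ/mol considerably. However, both programs receive the same coordinate files, so any such bias enters both equally. It bears on what the numbers say about melittin, but not on whether the script reproduces the tool.

Could the tolerance hide a numerical mistake? A difference of 0.2 kJ/mol is less than a tenth of the thermal energy and about 0.2% of the bare-membrane value. Using 300 K in place of 310 K could shift an 89 kJ/mol profile by up to roughly 3 kJ/mol. A missing factor of two in the bias, or confusion between calories and joules, would be far more conspicuous. Stopping the iteration early would leave errors in the window offsets that accumulate along the coordinate, and the high barrier gives these ample room to appear.

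Errors might cancel in a single barrier height or in the 48 kJ/mol difference between systems, but the agreement holds along every profile. With replicas and two systems whose free energies differ more than twofold, accidental cancellation is not credible. Mishandling the discarded 10 ns would change a fifth of the data, so it should show wherever those frames matter, and any effect here is below the tolerance. The match also exercises file reading and the pairing of windows with their restraints across several data sets, which is where batch scripts are vulnerable.

Poorly overlapping histograms could make the programs diverge, since the solution then becomes sensitive to binning and stopping rules. But these histograms overlap well, and the proposed use is for runs of this kind. A run with gaps would need more sampling whichever program processed it.

None of these concerns undermines the comparison. The conclusion is justified, and the script can replace the GROMACS tool for routinely generating free-energy profiles from such runs.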